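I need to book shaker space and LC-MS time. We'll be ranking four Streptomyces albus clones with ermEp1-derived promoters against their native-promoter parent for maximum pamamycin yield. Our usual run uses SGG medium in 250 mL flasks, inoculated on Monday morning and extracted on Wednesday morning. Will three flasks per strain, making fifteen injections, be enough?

Your count assumes that one duration suits five different strains. When candidates work at different paces, a common cutoff shortchanges the slower ones, however many replicates you run. Similarly, the acid treatment that releases lipid A from several bacterial strains can leave another's mostly unreleased.

Wednesday matches your parent's peak, so better clones could rank beneath it. With ermEp1 derivatives, product can first appear near 24 h instead of 12 h and keep rising for days, probably owing to later transcription.

Keep the triplicates, but sample every 12 h to 96 h, adding 18 and 30 h. That makes 150 injections. Hold the shaker over the weekend for clones still climbing. Also leave room for reporter strains and single-promoter replacements, because timing, strength and operon balance each need their own measurement.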